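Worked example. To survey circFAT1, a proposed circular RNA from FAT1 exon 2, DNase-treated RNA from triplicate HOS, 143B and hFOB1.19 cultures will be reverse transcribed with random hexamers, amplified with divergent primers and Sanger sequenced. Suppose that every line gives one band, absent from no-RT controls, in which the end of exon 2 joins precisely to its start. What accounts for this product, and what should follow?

The telling detail is that the join falls precisely at the exon's splice sites. That points to the spliceosome, since template switching during reverse transcription would rarely hit those boundaries in every culture. Divergent primers give no product from ordinary linear FAT1 mRNA, and the blank no-RT controls exclude amplification of DNA.

Could a linear RNA carry the same junction? A transcribed duplication of exon 2 could, but it would have to occur both in the related HOS and 143B lines and in the independently derived hFOB1.19, which is improbable. Trans-splicing between two FAT1 transcripts could too, but it is rare in human cells, whereas back-splicing of a long second exon is a common way to make a circle.

The product is therefore best explained by back-splicing, and circFAT1 is very probably expressed in all three lines. The next step is the routine RNase R comparison, in which the junction should survive much better than linear FAT1, followed by junction-specific quantitative PCR to compare abundance between the lines.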